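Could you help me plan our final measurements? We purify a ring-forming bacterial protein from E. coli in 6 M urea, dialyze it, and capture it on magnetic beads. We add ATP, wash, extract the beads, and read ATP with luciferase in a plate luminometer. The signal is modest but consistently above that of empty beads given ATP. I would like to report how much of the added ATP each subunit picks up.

Add protein-coated beads that never receive ATP. Protein can keep E. coli nucleotide through urea and dialysis, and luciferase responds to that ATP just as it does to yours. Empty beads cannot reveal it.

Extract a portion of the fresh preparation first. Then run coated and empty beads, each with and without ATP, in replicate with identical washes. Measure the protein retained in each coated sample. Calibrate in ATP-free extraction buffer, and spike some extracts to check for luciferase inhibition.

Working in moles, subtract the matching empty-bead value from each coated-bead value and divide by that sample's subunits. The pair given ATP yields total occupancy, and the other pair yields the baseline. Report both and their difference, claiming uptake only if that difference exceeds replicate uncertainty. Washing makes the occupancies lower bounds.

How commonly proteins retain nucleotide is poorly documented, so check each batch. Even traces could matter with your modest signal. If the baseline is negligible, your present subtraction stands. If it is large, use labeled ATP and mass spectrometry to detect exchange.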